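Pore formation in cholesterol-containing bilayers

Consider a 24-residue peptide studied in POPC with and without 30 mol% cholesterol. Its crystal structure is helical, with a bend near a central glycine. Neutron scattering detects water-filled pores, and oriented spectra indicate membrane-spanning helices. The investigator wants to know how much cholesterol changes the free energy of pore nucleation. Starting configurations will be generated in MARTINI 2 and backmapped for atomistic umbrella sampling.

The secondary structure assignment should describe the pore-bound peptide. Importing the crystallographic turn removes helical dihedral restraints and permits U-shaped insertions. These persist through short atomistic runs and can add tens of kJ/mol without causing any drift in the profile.

1. Declare all 24 residues helical. Retain a hinge only if there is evidence for sharp bending within pores.
2. With peptides adsorbed on one leaflet, pull the nucleation coordinate (the smoothed fraction of transmembrane cylinder slices containing water or phosphates) to 0.7 over 50 ns. Hold for 5 µs, a wait that matters especially with cholesterol.
3. Once peptides line the defect, advance gradually to 1. Equilibrate each window for 500 ns.
4. Tally spanning and U-shaped peptides, backmap, and tally again.
5. Sample for about 50 ns per window, discard 10 ns, and apply weighted histogram analysis. Include three replicas and a peptide-free control for each membrane.

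The resulting energies lack experimental validation, and experience varies among laboratories. Where affordable, check the assignment's influence by repeating the preparation with a hinge and presenting both profiles.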